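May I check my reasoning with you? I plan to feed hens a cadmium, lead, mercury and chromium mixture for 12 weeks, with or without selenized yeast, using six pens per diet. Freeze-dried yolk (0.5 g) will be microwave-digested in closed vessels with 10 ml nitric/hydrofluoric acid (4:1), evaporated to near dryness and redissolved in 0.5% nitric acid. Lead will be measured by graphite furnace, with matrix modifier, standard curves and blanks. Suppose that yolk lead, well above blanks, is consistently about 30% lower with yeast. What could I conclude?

The first point to examine is the hydrofluoric acid. Yolk contains calcium, roughly a milligram or two in this portion, and sparingly soluble calcium fluoride can form and carry down lead. Evaporation removes most free hydrofluoric acid, but 0.5% nitric acid may not redissolve every residue, so absolute concentrations could read low. To create a 30% difference, however, recovery would have to be about 30% poorer specifically in the supplemented yolks. Both groups provide essentially the same matrix, and a selenium supplement is unlikely to change yolk calcium enough for that. A shared proportional loss leaves the ratio intact, and a spike added before digestion to yolk from each diet would check recovery.

The second possibility is that selenium itself lowers the lead signal, since supplemented yolks will contain more of it. At roughly a few micrograms per gram of dry yolk, it is a trace beside the phosphate and salts present in every digest. Oxidative digestion destroys selenides, and the modifier stabilises lead during pyrolysis, so suppression on this scale is implausible. Readings well above blanks also make contamination an unlikely explanation.

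A third consideration is whether the hens simply ate less lead or spread it across more yolk. Either change would have to be large, approaching 30% less intake or about 40% more yolk output, to account for the whole effect. That is unlikely at ordinary supplement levels and would be obvious in the pen records.

The justified conclusion is that selenized yeast lowers yolk lead concentration by about 30% in hens fed this metal mixture for 12 weeks, with the pen as the experimental unit. The effect belongs to the supplement as a whole, since separating selenium from the yeast would require a plain-yeast diet. Yolk measurements alone do not show whether lead was less absorbed, more readily excreted or retained in other tissues.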